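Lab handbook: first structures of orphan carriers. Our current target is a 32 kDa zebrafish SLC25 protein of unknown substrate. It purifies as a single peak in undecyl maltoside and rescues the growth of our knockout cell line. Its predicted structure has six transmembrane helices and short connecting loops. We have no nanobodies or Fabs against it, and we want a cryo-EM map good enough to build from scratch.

1. Start from uncoupling protein 1 bound to its nanobody against the loop between helices 4 and 5. Borrowing this site can hold a marker more rigidly than fusing BRIL, whose junctions may flex despite careful design.
2. Check that our matching loop is similarly long, poorly conserved and mutable. If it is functionally important, use BRIL elsewhere.
3. Superpose the models and exchange the whole epitope segment, roughly 20 residues, at matching backbone positions. Preserve register and omit linkers, because slack blurs the target.
4. Copy adjacent supporting and nanobody-contacting residues, because binding depends on the loop's surroundings.
5. Transfer TC-Nb4's Fab-contacting framework residues to the nanobody, keeping its antigen contacts, so that NabFab can add mass.
6. Add the adapted nanobody, NabFab and the anti-Fab nanobody, which stiffens the elbow. Freeze only after all four proteins coelute.
7. Compare expression and rescue with wild type, since transfer across this family is untested.
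8. Judge pilot maps by the carrier's helices, because a sharp Fab does not prove rigid attachment. Label the grafted loop as non-native.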